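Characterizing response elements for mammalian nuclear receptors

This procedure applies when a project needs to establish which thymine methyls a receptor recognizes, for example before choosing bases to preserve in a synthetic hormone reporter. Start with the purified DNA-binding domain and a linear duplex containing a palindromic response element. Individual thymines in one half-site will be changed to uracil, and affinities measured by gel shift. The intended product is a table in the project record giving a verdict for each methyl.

1. Determine Kd for each uracil duplex alongside the native one. Uracil still pairs with adenine and lacks only the C5 methyl, so this gives the net effect of removing that group.

2. Flag positions with little change for further work. Such a result can hide a great deal. For purified phage 933W repressor, one uracil substitution has only a minor effect on affinity but makes its half-site extremely prone to DNase I cutting in the complex. At that position, C:G lowers affinity more than fivefold, while 5-methyl-C:G gives full affinity and an almost normal footprint. This is known for one position in a phage operator, and its frequency in other systems is uncertain, so test each flagged position on which your conclusions depend.

3. Prepare C:G and 5-methyl-C:G versions of the position, and measure their Kd values in one experiment. This is the most important step, as it isolates the methyl a second time. Remember to put guanine in the opposite strand.

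4. Score clearly stronger binding to the methylated version as methyl sensitivity. Avoid the words "direct contact," because a methyl can also act through base stacking or DNA shape.

5. To look for a change in the complex, DNase I footprinting is a serviceable option. Label the thymine, uracil and methylcytosine duplexes on one strand at one end, so that each band maps to one cut. Digest each without receptor and with saturating receptor. The protein-free lanes show any differences due to the DNA itself.

6. Inspect the unaltered half-site first. Protection there shows that receptor is bound, even if the substituted half is heavily cut.

7. Compare the duplexes. Differences present only with receptor indicate an altered complex, so do not quote its Kd as a measure of the methyl's native contribution.

8. Complete the table. Where a near-native uracil Kd is your only evidence, record the small net effect, leave the recognition verdict open, and schedule step 3.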